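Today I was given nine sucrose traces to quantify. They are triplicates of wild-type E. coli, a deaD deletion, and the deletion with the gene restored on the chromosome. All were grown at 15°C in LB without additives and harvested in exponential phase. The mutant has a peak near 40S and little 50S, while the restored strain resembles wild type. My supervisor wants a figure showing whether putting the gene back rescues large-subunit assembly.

Is there any reason to distrust the ordinary reading of this peak? I would hesitate if the cells had spent about a doubling in an inhibitory drug at this temperature. Vancomycin can put a particle in the same place under those conditions, conceivably through lysis, and I would then need early samples, composition and a chase to identify it.

These cultures grew in unsupplemented LB and were still dividing exponentially, so there was no drug exposure to damage them. DeaD is also an established 50S assembly factor, and a 40S precursor is the expected consequence of losing it in the cold. I can go ahead with the standard analysis.

I will align the traces, subtract their baselines and integrate 30S, 40S, 50S and 70S using the same boundaries throughout. Dividing each area by the total ribosomal area will correct for loading. The figure will show one trace per strain and the individual replicate values. If the restored strain's 40S and 50S shares return to wild-type levels, I will report rescue of assembly.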